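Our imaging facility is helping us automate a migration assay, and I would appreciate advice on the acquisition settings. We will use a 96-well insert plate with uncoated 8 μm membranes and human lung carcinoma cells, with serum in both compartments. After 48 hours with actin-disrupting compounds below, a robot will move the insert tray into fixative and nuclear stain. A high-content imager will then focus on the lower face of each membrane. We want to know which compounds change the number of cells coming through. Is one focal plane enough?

You need a second set of images, taken from the floor of the original receiver plate. Over two days with serum on both sides, human carcinoma cells cross the membrane and drop into the well. Latrunculin B increases the number down there, even in cases where the underside count is unchanged. Those cells stay behind when the robot lifts the tray, so no focal plane on the membrane will find them.

1. Have the robot retain the receiver plate, and give it an identifier matching its tray.
2. Remove the medium, fix the floors with 70% ethanol and wash twice with PBS.
3. Apply your nuclear stain and count eight random fields per well at 100×, or the equivalent area on your imager.
4. Image the undersides as planned.
5. Export both counts for compounds and vehicle across three independent experiments.

A floor increase shows an effect, though it does not by itself separate weaker anchoring from greater crossing, survival or growth. Set the software to flag compounds that change either count.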